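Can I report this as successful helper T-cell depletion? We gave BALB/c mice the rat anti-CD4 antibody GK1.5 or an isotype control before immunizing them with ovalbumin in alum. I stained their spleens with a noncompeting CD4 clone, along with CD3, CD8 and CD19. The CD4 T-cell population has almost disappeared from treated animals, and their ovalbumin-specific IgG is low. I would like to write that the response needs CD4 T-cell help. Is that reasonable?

Yes, that is the standard interpretation, and it fits your experiment.

The time to worry about anti-CD4 directly removing B cells is when the treated animal is a rat. In that species, most splenic marginal zone B cells display CD4, and nearly half reach roughly T-cell intensity. Treatment could remove them while sparing follicular cells, so you would have to count them before crediting an antibody defect to T cells.

Your recipients are BALB/c mice, whose marginal zone B cells lack CD4. GK1.5 was raised in a rat, but the origin of the antibody has no bearing on which mouse cells express its target.

Go ahead with the ordinary analysis. Gate live singlets, select CD3-positive, CD4-positive cells, and multiply their fraction of live cells by the viable count for each spleen. Calculate percent depletion as 100 × (1 − treated mean count / control mean count). Report this beside the IgG titers, and mention the noncompeting detection clone, since it shows that bound GK1.5 was not simply hiding the cells.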